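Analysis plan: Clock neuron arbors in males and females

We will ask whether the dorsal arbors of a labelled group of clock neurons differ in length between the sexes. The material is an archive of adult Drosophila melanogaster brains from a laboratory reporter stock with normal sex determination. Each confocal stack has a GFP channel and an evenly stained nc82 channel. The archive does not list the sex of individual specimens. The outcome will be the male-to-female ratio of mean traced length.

Wrong sex assignments would blur a real difference in length, so sex will be settled before tracing. It will be read from the unregistered nc82 channel with GFP hidden, which keeps the arbors from influencing the call.

The scorer will study known males and females at matched depths, then examine three regions first: the ring encircling the mushroom body peduncle, the arch over the central complex, and their lateral junction. All are visibly larger in males, with stronger statistical evidence of enlargement than DA1. A survey of glomeruli or standard compartments would overlook them. The pars intercerebralis, also larger in males, will be examined next, and DA1 will serve as corroboration. Informed scoring of such material is essentially 100% accurate.

A new scorer will first classify coded stacks from about 20 fresh flies of each sex, prepared identically, to establish that the method works in their hands. Once all or nearly all of those calls are right, we will score the undamaged archive brains, lock the assignments, trace the arbors and calculate the ratio.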